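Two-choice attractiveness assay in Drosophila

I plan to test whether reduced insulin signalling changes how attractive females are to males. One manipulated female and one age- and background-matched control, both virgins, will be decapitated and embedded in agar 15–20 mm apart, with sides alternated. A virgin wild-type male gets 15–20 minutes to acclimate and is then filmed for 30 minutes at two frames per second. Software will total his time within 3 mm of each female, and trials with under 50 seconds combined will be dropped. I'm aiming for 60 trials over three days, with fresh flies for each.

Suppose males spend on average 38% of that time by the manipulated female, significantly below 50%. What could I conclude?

The signal starts with the female, in her cuticular hydrocarbons, size and shape. Decapitation and embedding remove most of her behaviour but leave those cues, and both females get the same handling. Reduced insulin signalling can make females smaller as well as change their hydrocarbons, so either could drive a preference. That leaves the cue open, but both are real routes to being less attractive.

Next the male turns those cues into time spent nearby, and the software keeps only his position. Could resting or wandering be passing as courtship? Some surely is. But with sides alternated and both females mounted alike, incidental time should divide about evenly, pulling the result towards 50%. To produce 38%, it would have to favour the control consistently, which would itself be a response to the females. A virgin male lingering within about a body length of a virgin female is very likely to be inspecting or courting her. The zones are well separated, and two frames per second is ample for visits lasting seconds or longer. Watching a few videos for wing extension would confirm the courtship label.

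Then some time gets left behind, in the acclimation period and the dropped trials. The 50-second cutoff uses combined time, so it favours neither female and mainly removes males whose ratios would be noise. It would take many exclusions, with those males preferring the opposite female, to overturn the result, and I see no reason to expect that.

I would conclude that the manipulation makes females less attractive than matched controls in this assay, with males dividing their time about 38 to 62. Because the females cannot behave normally, the difference lies in their passive chemical or physical cues. It doesn't yet identify pheromones or show lower mating success. Transferring cuticular extracts onto otherwise identical females would test whether chemistry carries the preference.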